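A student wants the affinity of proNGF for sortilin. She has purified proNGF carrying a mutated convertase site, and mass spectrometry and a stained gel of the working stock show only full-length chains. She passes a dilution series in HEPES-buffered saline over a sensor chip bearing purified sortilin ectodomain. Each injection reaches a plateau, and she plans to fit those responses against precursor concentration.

The response comes from whichever species reaches the chip. In cell culture, host proteases can cut a site mutant elsewhere, creating a mixture with mature protein. Here, intact protein meets only buffer and purified receptor, so precursor concentration equals the injected concentration, C.

For one class of independent sites, equilibrium requires kon × C × (Rmax − R) = koff × R, where R is the response and Rmax its saturation value. With KD = koff/kon, this gives R = Rmax × C/(KD + C). She should fit the reference-subtracted plateaus as planned and report the precursor's apparent KD.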